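**Handout: Assigning a peak**

At 3.56 ppm in a brain spectrum lies a peak conventionally labelled myo-inositol. In mouse lumbar spinal cord, glycine overlaps it and probably dominates. Anyone keeping the brain label overestimates myo-inositol, unless they also examine that compound's other resonances.

Likewise, a protein with six subunits can leave a size-exclusion column at the volume expected for four. Compactness or dissociation offsets the extra mass. A shape-independent mass measurement is needed to distinguish the two assemblies.

Each reading gives the same value for different things, and expectation decides the label.

**Exercise**

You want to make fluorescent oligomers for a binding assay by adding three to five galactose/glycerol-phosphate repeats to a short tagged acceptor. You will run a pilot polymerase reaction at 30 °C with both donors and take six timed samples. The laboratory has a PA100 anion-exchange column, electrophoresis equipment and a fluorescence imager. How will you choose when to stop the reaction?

**Solution**

The task requires distinguishing close relatives, so ask whether they could give the same reading. On the column they can. As with the protein, two influences compete: in this system galactose shortens retention and glycerol-phosphate lengthens it. Chains with five extra repeats can nearly co-elute with the acceptor, and would be credited to it as glycine is to myo-inositol. Waiting for later peaks would make you overshoot.

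Choose the stopping time by high-percentage PAGE. First prepare length standards through alternating single transfers, using mutants with one working transferase domain and filtering out the enzyme between steps. Mix standards and quenched samples with equal volumes of 2 M sucrose, and run a 25% gel with unreacted acceptor. Confirm that the standards separate, since single-repeat resolution isn't guaranteed. Image the tag, stain with Alcian blue and silver, and pick the time whose products best match the three- to five-repeat standards.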